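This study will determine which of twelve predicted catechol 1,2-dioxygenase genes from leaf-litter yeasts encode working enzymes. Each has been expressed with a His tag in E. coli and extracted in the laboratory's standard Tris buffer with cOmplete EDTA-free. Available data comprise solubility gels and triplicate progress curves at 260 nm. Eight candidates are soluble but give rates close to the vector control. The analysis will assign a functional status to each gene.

The eight weak candidates will be classed as inconclusive pending re-extraction. The protease inhibitor used can reduce yeast catechol dioxygenase activity more than tenfold, so scoring the existing curves could reject working genes. Because evidence for this is limited to one enzyme, each candidate will be tested individually.

The primary comparison will use halves of a fresh pellet, lysed cold with or without cocktail and with no EDTA. Frozen or stored extracts will be excluded because they can also yield false negatives. Cocktail will additionally be added to inhibitor-free aliquots at the original dose and duration.

Reactions will contain 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 25°C, with vector and known-active controls. We will calculate U/mL as (vector-corrected absorbance change per minute at 260 nm × assay volume) / (16.8 × path length in cm × sample volume).

Candidates that gain activity on omission and lose it on addition will be scored functional with confirmed interference. Only those still inactive without cocktail will advance to iron-loading, tag and substrate tests.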